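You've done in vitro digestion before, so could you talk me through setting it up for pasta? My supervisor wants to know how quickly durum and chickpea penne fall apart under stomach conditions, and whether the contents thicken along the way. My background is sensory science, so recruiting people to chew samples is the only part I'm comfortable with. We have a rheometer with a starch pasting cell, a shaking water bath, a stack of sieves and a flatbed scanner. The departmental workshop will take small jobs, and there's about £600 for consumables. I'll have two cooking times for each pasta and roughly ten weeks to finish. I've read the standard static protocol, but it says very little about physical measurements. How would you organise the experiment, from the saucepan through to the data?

I'd digest chewed pasta in the shaking bath, sacrificing one pot per time point, then sieve and scan the solids for breakdown and use the rheometer on the liquid for thickening.

1. Spend weeks 1 to 3 on ethics approval, a pepsin assay and pilots, 4 to 8 on runs, and the rest on analysis. Spend the money on pepsin, assay reagents and pots.

2. Cook each pasta to its optimum and five minutes beyond, on three separate days, giving twelve batches. Standardise the water ratio and cooling time, and measure moisture.

3. Have volunteers chew 10 g portions and spit when ready to swallow. Use one chewer per replicate of all four treatments, so that chewing differences don't bias the comparison.

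4. Make each bolus up to 20 g with simulated salivary fluid, then add 20 mL of gastric fluid, including acid and pepsin, for pH 3 and 2,000 U/mL overall. Shake at 37 °C and about 100 rpm. Readjust the pH regularly, as chickpea buffers more.

5. Pull pots at 0, 15, 30, 60 and 120 minutes. Drain through a 1 mm sieve, saving the liquid before rinsing.

6. Measure that liquid promptly at 37 °C, from 1 to 100 per second, ideally with concentric cylinders, since pasting cells read thin liquids poorly.

7. Scan the rinsed solids in a clear dish at 300 dpi against a dark background, size them in ImageJ, then dry to constant weight at 105 °C.

8. Compare dry matter retained, median particle area and viscosity at 50 per second, using pasta, cooking and digestion time as factors, chewer as a block and batch as a random effect.

Shaking is gentler than a stomach, so treat the rates as comparative. If little breaks down in the pilot, add a fixed number of glass beads.

The pasting cell is better for a continuous trace, but in a smooth cup a bolus can just ride round with the paddle. Keep the standard paddle and have the workshop fit three thin, evenly spaced vertical wall baffles for it to break against, leaving about 1 mm clearance. Pilot this at 120 rpm, since firm pasta could jam it. The baseline gives a comparative viscosity, mixing breakdown with thickening. Spikes probably mark fragments catching, so log every second, take their disappearance as a rough sign of breakdown, and check that against your sieving.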